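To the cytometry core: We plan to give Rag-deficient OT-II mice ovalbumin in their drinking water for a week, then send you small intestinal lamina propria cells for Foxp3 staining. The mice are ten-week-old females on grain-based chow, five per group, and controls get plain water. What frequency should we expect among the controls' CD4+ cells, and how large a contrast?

Thanks for the details. Your controls are defined by what you withhold, yet their surroundings could provide a substitute. That raises a baseline and makes a real inducer look feeble. For example, Pseudomonas bacteria grown with ferric chloride already make so much of their iron-scavenging pigment that its ability to stimulate its own production is hidden.

Your mice could similarly be responding to chow or microbial antigens, leading you to underrate ovalbumin. For OT-II that is only a suspicion, so we can't promise a number.

It comes from another ovalbumin-specific line, Rag-deficient DO11.10. Unexposed animals can have a greater Foxp3+ share of gut CD4+ cells than wild type, although the thymus has essentially none and the spleen very few. Cross-reactive antigen is the probable cause. Findings vary between laboratories, and your receptor may show nothing similar.

Please send a pilot of untreated gut, spleen and thymus, with wild-type samples alongside. Include mice on chow and mice on purified casein diet from before weaning, which partly lowers the DO11.10 background. We'll skip Helios, Neuropilin-1 and demethylation, which can make such cells seem thymic, and give you percentages and absolute counts for every tissue and diet.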